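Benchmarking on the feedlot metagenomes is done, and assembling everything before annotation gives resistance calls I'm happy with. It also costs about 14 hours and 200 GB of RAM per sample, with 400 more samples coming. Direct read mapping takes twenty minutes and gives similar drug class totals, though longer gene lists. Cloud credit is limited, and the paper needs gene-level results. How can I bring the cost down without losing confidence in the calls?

Map reads for all 400, and use your existing assemblies to calibrate the filters. The longer lists probably mix reads spread across similar alleles with real genes too rare to assemble.

1. Cluster the database at about 90 to 95% identity, or use KMA, which handles redundant references well. Either way, first merge partial entries into their identical full-length allele, since they split one gene's reads across names. In CARD v3.1.4, for example, OXA-33 and OXA-140 are shortened copies of OXA-4, so abundant hits to them suggest OXA-4 rather than the more familiar OXA-1. Check your own release, and confirm the allele by assembly. Report gene clusters where alleles cannot be separated.

2. Start with at least 90% identity, 80% gene breadth and ten reads. Tune on half the benchmark samples and check agreement on the rest.

3. Inspect the remaining extras. Even, shallow coverage suggests a real gene, while a pileup on one segment suggests a shared domain.

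4. For important or ambiguous calls, assemble only the reads hitting resistance genes, plus their mates, which needs little memory.

5. Fully assemble about 5% of the new samples, spread across groups, as validation for the paper.

If agreement stays poor, run the targeted assembly on everything. If you need flanking context, try MEGAHIT, assuming you aren't already using it, as it usually needs far less RAM than metaSPAdes. Exclude resistance caused by point mutations from the mapping results unless you check the variant itself, since susceptible copies map too.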